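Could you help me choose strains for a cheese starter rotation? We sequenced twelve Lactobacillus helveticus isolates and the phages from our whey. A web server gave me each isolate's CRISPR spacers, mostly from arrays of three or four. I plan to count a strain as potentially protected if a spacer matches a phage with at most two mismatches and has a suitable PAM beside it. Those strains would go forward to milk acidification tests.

First, stack the distinct spacers of each repeat family, consistently oriented, by each end in turn. If several consecutive terminal positions are nearly invariant, return that block to the neighboring repeat, cutting where variation begins. Leave variable ends and lone conserved bases alone.

In arrays this short, software can attach repeat sequence to every spacer. Each extra base adds roughly 0.75 mismatches and displaces the flank on that side, so protected strains could score as unprotected. Build your strain-by-phage table from the checked spacers, then confirm the shortlist with phage challenges.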